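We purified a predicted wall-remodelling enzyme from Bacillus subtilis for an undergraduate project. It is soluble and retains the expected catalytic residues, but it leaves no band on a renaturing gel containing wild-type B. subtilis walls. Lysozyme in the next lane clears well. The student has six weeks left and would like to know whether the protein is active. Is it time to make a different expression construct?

Try an easier substrate before recloning. Lysozyme shows that vigorous digestion is detectable, but a remodelling enzyme might only nick normal walls. Use autoclaved exponential-phase cells from a mutant of the same strain with reduced cross-linking, confirmed by muropeptide analysis. Test them both with and without acid stripping, because wall polymers are required by some enzymes and obstruct others. Run equivalent wild-type preparations too, since the thin evidence for this trick comes from Enterococcus. If no band appears, assay native and stripped walls in solution, as your protein may refold poorly after SDS.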